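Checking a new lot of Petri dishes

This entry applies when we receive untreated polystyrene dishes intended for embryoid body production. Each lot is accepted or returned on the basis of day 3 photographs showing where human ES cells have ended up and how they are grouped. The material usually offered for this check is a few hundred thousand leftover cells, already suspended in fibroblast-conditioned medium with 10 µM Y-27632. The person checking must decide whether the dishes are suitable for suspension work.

1. Test the lot with the actual embryoid body recipe. Use about ten million cells per 10 cm dish, unconditioned medium and no inhibitor. This choice matters most because the leftover suspension can make good dishes look defective. Sparse human ES cells kept in conditioned medium with 10 µM Y-27632 attach to ordinary untreated polystyrene and self-renew mainly as single cells.

2. Run an accepted lot alongside it. Floating aggregates in both lots support acceptance, and the comparison separates a plastic problem from a cell problem.

3. If someone has already reported sticking, reproduce their conditions on both lots. Use trypsin-EDTA, about 10,000 cells/cm² and uninterrupted inhibitor. Blocking ROCK relaxes the myosin II activity needed for junctions and also permits attachment, although how it does the latter is unknown.

4. Include dishes that change one factor each. Omitting inhibitor should prevent most attachment, substituting mTeSR should prevent attachment, and coating with Matrigel should give colonies. Conditioned medium probably contributes attachment factors, so stickiness cannot be attributed to the dish alone.

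5. Inspect the bottom on days 2–3 for compact, separate cells with large nuclei. Waiting until day 5 allows small clusters to confuse the picture.

6. Resolve doubtful patterns with Oct3/4 and E-cadherin staining. Divide Oct3/4-positive cells bearing linear E-cadherin at shared borders by all Oct3/4-positive cells, and compare with the colonies. Count about 50–100 cells in at least five areas, in three independent runs. A blot cannot substitute, since the protein may persist without junctions.

7. Avoid labeling scattered cells as differentiated by appearance. To keep them, passage every 3–4 days and confirm Oct3/4, Nanog, three-germ-layer potential and colony formation on Matrigel without drug.

8. Record your own observations, because the underlying attachment evidence is qualitative and from one laboratory. Test ultra-low-attachment products and shaken cultures separately.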